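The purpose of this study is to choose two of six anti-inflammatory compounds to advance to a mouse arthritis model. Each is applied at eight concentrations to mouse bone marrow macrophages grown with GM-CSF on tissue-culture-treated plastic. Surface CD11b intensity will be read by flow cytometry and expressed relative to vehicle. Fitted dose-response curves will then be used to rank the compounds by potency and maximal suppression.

Such cells are usually lifted with Accutase at 37°C, which itself lowers CD11b staining. Dividing by vehicle cannot correct losses that differ between treatments, so the wrong compounds could advance. We will instead stop Accutase after ten minutes at room temperature, gently scrape whatever still adheres, and stain the combined fractions. Supporting evidence is modest, so before fitting curves we will harvest parallel vehicle and treated cultures by scraping after 15 minutes of EDTA on ice. If live-cell Accutase-to-EDTA intensity ratios fall below one beyond replicate variation, we will shorten digestion or adopt EDTA.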